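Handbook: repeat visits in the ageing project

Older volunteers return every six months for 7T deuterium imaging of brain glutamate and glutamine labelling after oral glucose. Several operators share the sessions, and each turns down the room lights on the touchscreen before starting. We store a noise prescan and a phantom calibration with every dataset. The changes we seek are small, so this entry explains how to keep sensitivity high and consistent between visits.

Every spectrum includes whatever the coil picks up near 46 MHz, potentially including emissions from lighting supplies that the touchscreen leaves powered.

1. Get the lighting breaker labelled and approved for operator use. It may be in the technical room. For safety, verify that oxygen monitoring, ventilation, intercom and emergency lights remain available.
2. Collect receive-only phantom noise with the door shut and settings fixed, alternating lit, touchscreen-off and breaker-off repeatedly. **Breaker-off is the baseline**, because the other two can share interference.
3. Compare channel spectra, covariance and standard deviations. Noise R times the baseline demands R² times the averaging.
4. Unless touchscreen-off is equally quiet, **turn the breaker off for every acquisition**, since darkness does not prove isolation. Warn the volunteer first, maintain monitoring, and restore power before they exit.
5. Check each prescan against a similarly loaded baseline, since other equipment or the door seal can add noise.
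6. Run prescans and calibrations in the same state so that coil weights transfer.
7. Retest after lighting changes, because the benefit is room-specific and not generally established.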